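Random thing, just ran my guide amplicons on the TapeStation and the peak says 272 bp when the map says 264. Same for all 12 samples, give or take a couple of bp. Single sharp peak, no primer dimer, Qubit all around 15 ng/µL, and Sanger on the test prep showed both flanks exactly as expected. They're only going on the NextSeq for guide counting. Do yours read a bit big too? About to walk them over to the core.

Yes, that's normal for a TapeStation, so go ahead and take them over. An extra 8 bp is only 3%, well within its sizing accuracy of roughly 10%, and the consistent single peak and correct Sanger flanks say you have the right product.

Use the Qubit values for pooling: 15 ng/µL at that size is about 85 nM. If the core doesn't already know, mention that these are low-diversity guide amplicons so they can add enough PhiX.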